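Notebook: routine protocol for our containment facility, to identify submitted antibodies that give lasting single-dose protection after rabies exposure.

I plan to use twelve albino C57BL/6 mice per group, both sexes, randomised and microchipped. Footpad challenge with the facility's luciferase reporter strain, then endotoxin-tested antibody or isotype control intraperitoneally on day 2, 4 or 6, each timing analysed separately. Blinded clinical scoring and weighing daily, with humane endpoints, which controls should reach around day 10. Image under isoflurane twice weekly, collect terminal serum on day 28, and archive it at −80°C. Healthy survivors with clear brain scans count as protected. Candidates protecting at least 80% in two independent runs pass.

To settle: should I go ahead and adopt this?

We want a pass to mean that disease has been prevented for good, so let's ask how else a mouse could look well on day 28. A reporter strain might be attenuated, but isotype controls reaching endpoints around day 10 would show that the challenge works. Endotoxin testing and those same controls address nonspecific immune stimulation. Repeated anaesthesia is shared during the acute phase, and analysing each dosing day separately stops early treatment from hiding late failures.

The timetable is harder to defend. Day 28 looks generous beside day 10, but that expectation comes from mice with no protective antibody. A treated mouse may have infection slowed or held at a low level without being cleared. With an IgG half-life of very roughly one to two weeks, only about two to four half-lives will have passed, so a potent antibody could still be suppressing virus when we end the study. Rabies can incubate for a long time, and disease could emerge as that cover fades, though labs have had mixed results on whether it does. Submitted antibodies will also differ in persistence, so the error would not affect all candidates equally.

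Would the scans catch this? Albino coats help light escape, but a few infected cells in muscle, ganglia, spinal cord or even brain can remain below detection. A clear scan therefore fits both cure and delay. A second run would repeat the same blind spot, and archived serum cannot tell us whether a culled mouse would have relapsed.

I would adopt the protocol with one change: make the day 28 bleed non-terminal and keep monitoring survivors until several weeks after the antibody is expected to fall below protective levels, roughly day 90, or later for long-lived candidates. We then apply the 80% criterion at that point. I cannot say how often relapse would occur, but I am fairly confident that stopping at day 28 risks passing antibodies that only postpone disease.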